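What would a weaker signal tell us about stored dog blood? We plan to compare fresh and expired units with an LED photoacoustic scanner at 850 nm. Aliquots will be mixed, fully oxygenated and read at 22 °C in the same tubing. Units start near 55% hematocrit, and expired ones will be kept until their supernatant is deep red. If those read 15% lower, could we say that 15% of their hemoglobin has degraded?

**Best answer:** Most people would ask about oxygen saturation, but you are equalizing that. The remaining difficulty is that aging can move a pigment out of its particles as well as destroy it. Relocation alone can alter the signal from a turbid material, probably through reduced scattering.

Red supernatant means ruptured cells, so you might report chemical destruction of perfectly good hemoglobin. In concentrated human blood, near-infrared amplitude falls about in proportion to lysis while total hemoglobin stays constant. For dog blood on an LED scanner, treat that as a suspicion.

To test it, record each unit's signal when fresh, and mix fresh blood with its own clarified lysate to cover 0–30% lysis, verifying equal hemoglobin. At expiry, measure total hemoglobin, methemoglobin, supernatant hemoglobin and spun hematocrit independently. If the hemoglobin is preserved and the measured lysis predicts the drop on your curve, cell rupture is sufficient to explain it.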